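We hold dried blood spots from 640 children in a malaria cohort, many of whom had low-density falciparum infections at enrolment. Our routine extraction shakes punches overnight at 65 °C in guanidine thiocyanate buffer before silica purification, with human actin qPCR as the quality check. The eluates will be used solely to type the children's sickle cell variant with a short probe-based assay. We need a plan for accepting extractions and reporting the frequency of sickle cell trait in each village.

Overnight heating in this buffer is a concern when the target is scarce Plasmodium DNA, which can become undetectable while human DNA recovery improves. That work calls for one to two hours of lysis and a parasite-positive control. Here the only target is a human gene. It comes from the same white cells as actin, so actin is a suitable check, and loss of parasite DNA cannot alter a child's genotype. We will keep the routine extraction.

1. We will punch each card, cleaning the punch between cards, and include a blank paper punch in every batch.
2. We will lyse overnight as usual, then bind, wash and elute, using the same elution volume throughout.
3. We will measure actin and accept eluates that fall within the input range validated for the genotyping assay. Weak samples will be re-extracted from a fresh punch. If a blank amplifies, we will trace the contamination and repeat that batch.
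4. We will run each genotyping plate with known AA, AS and SS controls and a no-template well. A plate will pass when the controls fall in their expected clusters and the no-template well stays negative.
5. We will call genotypes without knowledge of the village. Ambiguous samples will be repeated once and recorded as missing if they remain unclear.
6. We will retype a random tenth of the children from fresh punches and investigate any disagreement before analysis.
7. We will calculate trait frequency in each village as the number of AS children divided by the number successfully typed, with a 95% Wilson interval. The S allele frequency will be (AS + 2 × SS)/(2 × number typed).

The report will also give the call rate for each village, so that readers can see whether poorly preserved cards were concentrated in one place.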